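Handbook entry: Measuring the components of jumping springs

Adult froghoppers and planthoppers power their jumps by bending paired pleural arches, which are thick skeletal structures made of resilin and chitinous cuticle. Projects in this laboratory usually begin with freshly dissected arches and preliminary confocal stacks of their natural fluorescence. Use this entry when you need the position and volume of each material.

1. Digest unfixed muscle with hyaluronidase and trypsin (0.5 mg/ml, five hours, 37°C). Avoid collagenase and proteinase K, which attack resilin.
2. Take a wide-field ultraviolet photograph with DAPI filters, because you will need an independent reference.
3. **Label resilin overnight with 0.01 mg/ml Acridine Orange in PBS plus 1% Triton X-100.** This is the essential step. Both materials fluoresce blue at 405 nm, so unstained stacks tend to count cuticle as resilin.
4. Dehydrate in ethanol and clear in methyl salicylate so that light reaches deep layers. Verify on one arch that the dye remains.
5. Capture resilin with 488 nm excitation and 520–580 nm detection. Cuticle shows weakly here, so set the offset against an unstained arch.
6. Capture cuticle with 405 nm excitation and 410–465 nm detection. Exclude dye-positive voxels, since these belong to resilin.
7. Multiply voxel counts by voxel volume, trying several thresholds. Air objectives compress apparent depth, so first scale their z-spacing by about 1.54.
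8. Compare the map with your photograph, because the dye lacks chemical specificity and its validation is only visual.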